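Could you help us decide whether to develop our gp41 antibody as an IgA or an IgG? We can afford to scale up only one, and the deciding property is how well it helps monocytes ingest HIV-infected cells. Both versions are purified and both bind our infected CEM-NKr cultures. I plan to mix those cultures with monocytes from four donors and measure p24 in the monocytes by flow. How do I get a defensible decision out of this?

Base the decision on infected primary CD4+ T cells. Binding to CEM-NKr does not mean a monocyte can engulf it. The line is larger than a monocyte, which is the likely reason it can give no uptake at all. Both formats would then tie at background, hiding any real difference. Primary T cells are smaller, and even a modestly infected culture works.

1. Isolate CD4+ T cells by negative selection and give them 48 hours with phytohemagglutinin. Use them three to four days after your usual infection, with 10–40% of viable cells p24-positive.
2. Dispense 30,000 per well. Add each format across 0.05–1 µg/mL for 30 minutes at 37°C. Include irrelevant IgA, irrelevant IgG, and antibody-free wells.
3. Add 90,000 dye-labeled monocytes for three hours, since a specific signal may take two hours to emerge. Keep to donor monocytes, because IgA needs CD89 and THP-1 cells may lack it.
4. Wash and stain surface CD3, then fix, permeabilize, and stain p24.
5. Draw the p24 gate on the antibody-free wells. For each format, take the percentage of dye-positive monocytes that are p24-positive and subtract the value for its own irrelevant isotype.
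6. Confirm that positive monocytes lack surface CD3, which would mark T cells stuck to the outside. Image some to distinguish whole cells from virions or fragments.
7. Compare the corrected curves within each donor, and favor the format that leads consistently. Expect only a minority of monocytes to respond, perhaps up to a fifth.

Run a pilot first to settle dose and timing, and include CEM-NKr beside the primary targets. Experience with the line varies among labs, and size has not been isolated as the cause, so this will tell you whether the restriction holds in your hands.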